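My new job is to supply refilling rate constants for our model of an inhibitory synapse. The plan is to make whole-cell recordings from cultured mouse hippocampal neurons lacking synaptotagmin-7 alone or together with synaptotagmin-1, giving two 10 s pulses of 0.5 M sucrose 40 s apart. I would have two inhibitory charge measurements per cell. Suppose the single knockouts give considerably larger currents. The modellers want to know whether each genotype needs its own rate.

The usual route is to call the charge ratio f and calculate k = −ln(1 − f)/40 s, but that treats a changing recording as constant. In these knockout cultures, access resistance between pipette and cell increases roughly twofold between the pulses. By circuit theory, f and therefore k should come out low. Worse, the same increase should distort larger currents more, so I could create or conceal a genotype difference.

I need the resistance at both pulses. After cancelling pipette capacitance, I'll put a 5 mV hyperpolarizing step 100 ms before each and divide its amplitude by the peak capacitive current. I'll list both resistances and their ratio by genotype.

Where resistance climbs, I'll run fresh cells with isotonic solution. If it climbs then too, I need to work on my perfusion or patch stability. Otherwise, the sucrose solution is the suspect.

The deciding quantity is the voltage error, current I times uncompensated resistance R, relative to the driving force V, which is holding minus reversal potential. I'll work it out for every response and compare genotypes. If it matters, I'll first try series resistance compensation, tuned again before each pulse. I'll also convert every sample to I/(1 − IR/V), in magnitudes, before removing the steady current and integrating. This assumes a linear conductance and leaves out dendritic errors and drift within a pulse, so it won't tell me the true size of the bias.

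If errors are negligible in both pulses, I'll supply rates under the model's assumption of exponential refilling. Otherwise, I'll supply relative recovery at 40 s and ask the modellers to leave the absolute rate adjustable. If rises or errors differ between genotypes, I'll recommend separate rates only if the recovery difference survives correction.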